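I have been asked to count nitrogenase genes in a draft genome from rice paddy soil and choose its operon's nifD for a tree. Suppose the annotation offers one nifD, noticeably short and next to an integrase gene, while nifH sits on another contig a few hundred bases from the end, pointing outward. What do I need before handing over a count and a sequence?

Normally I would take the annotated gene, but that ignores anything left uncalled. ANME-1 drafts with a similarly stranded mcrA can hold another fragment beside its operon partners, and nifD might behave likewise.

I will search the raw DNA after nifH in six frames against full-length NifD, then align any hit and the short gene to that reference. Complementary pieces at contig ends would fit one gene. If they overlap and have different neighbors, I will tentatively count two copies and keep the short one from representing the operon in the tree.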